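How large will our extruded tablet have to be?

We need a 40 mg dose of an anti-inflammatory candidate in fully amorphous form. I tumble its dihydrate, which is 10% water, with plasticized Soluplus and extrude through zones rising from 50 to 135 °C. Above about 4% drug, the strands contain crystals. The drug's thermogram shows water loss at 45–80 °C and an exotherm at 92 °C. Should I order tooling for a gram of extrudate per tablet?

Best answer: Hold the order, because that loading limit may belong to your feeding arrangement. Your exotherm suggests that the drug becomes disordered as it dries, then recrystallizes while the polymer is still too stiff to absorb it. You may effectively be extruding anhydrous crystals.

Melt the Soluplus and plasticizer upstream by themselves. Cool the downstream barrel and die to about 60 °C, checking that torque is acceptable and the actual melt stays well below the exotherm. Add undried dihydrate through a second feeder, with a 90° kneading block right after its port. For 10% loading at 6 g/min dry throughput, feed 6 × 0.10 / 0.90 = 0.67 g/min of dihydrate into 5.4 g/min of carrier.

Try several loadings, examining each under polarized light, since diffraction misses traces. Include an anhydrous control, as support for this comes from just one drug and matrix. Then divide the dose by your highest crystal-free drug fraction. If 10% works, you need 400 mg of extrudate. Don't budget on reaching 25%, and check residual water, dissolution and storage stability before committing.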